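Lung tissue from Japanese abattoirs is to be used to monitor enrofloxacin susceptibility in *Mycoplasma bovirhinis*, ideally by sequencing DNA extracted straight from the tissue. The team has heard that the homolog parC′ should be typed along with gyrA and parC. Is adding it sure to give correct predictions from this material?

No. The rule is established for cloned Japanese isolates, and its performance on direct samples is unsettled. What to do follows from how the reads arise.

Let G mean that a cell has a GyrA Ser83 change, C a ParC Ser80 change, and P a ParC′ Ser80 change. High enrofloxacin MICs go with the combination

D = G and (C or P).

A read reports only the template amplified, so gyrA and parC reactions reveal just "G and C". They miss "G and P without C", which accounts for about half of the double mutants among Japanese isolates. Observing P requires its own reaction, and you should assume that the organisms in these lungs need it too.

D also requires the changes to share a cell. A tissue extract pools cells, so G from one strain and P from another could imitate a double mutant. Cloning removes that ambiguity.

Therefore, culture and clone isolates from the lungs, and extract log-phase DNA. Sequence all three targets with separate specific primer pairs, and predict low susceptibility for each clone that satisfies D.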